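When a molybdenum disulfide coating fades from a water filter, you might hastily blame oxidation. But a fresh, never-dried coating can simply float off, probably because it never made close contact with its support. Staying on during preparation doesn't guarantee staying on through the next bath. Take that thought into the culture room.

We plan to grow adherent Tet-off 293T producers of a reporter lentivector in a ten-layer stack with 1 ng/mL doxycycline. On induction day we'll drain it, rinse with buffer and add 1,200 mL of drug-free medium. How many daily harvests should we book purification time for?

Our booking assumes that a thin, feebly attached layer survives an extra flooding, and liquid can undo such attachment. The cells are our coating, and the plastic is their support. Rinsing tends to make the week's yield lower and less predictable, probably by disturbing the cells, so we could reserve days with little to purify.

The membrane maker improves adhesion by brief drying. We can't dry living cells, but we can skip the rinse, because at this dose changing the medium is enough for induction. Drain gently, then straight away run in the warm, doxycycline-free medium slowly. Throw away the 24-hour supernatant and refeed. Book about a week of harvests starting at 48 hours, and let daily titers and detached-cell counts tell you when to stop.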